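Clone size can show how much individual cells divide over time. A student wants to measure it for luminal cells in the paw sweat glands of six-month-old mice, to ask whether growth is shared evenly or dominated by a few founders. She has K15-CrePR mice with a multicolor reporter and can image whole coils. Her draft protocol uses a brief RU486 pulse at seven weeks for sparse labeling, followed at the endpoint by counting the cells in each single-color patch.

Start with how a cell becomes colored. It or an ancestor either recombined during treatment or recombined through leak. The final patches therefore have three sources: induced luminal founders, induced myoepithelial founders and leak.

Set leak aside, and let f be the fraction of clones with myoepithelial founders. If luminal clones average L cells and myoepithelial clones average M, then:

Observed mean size = (1 − f) × L + f × M.

Myoepithelial cells cycle slowly and persist, so they add tiny clones that could pass for dormant luminal founders. Endpoint staining shows what cells are now, but cannot prove what their founders were. To measure L directly, we need f near zero.

The value of f depends on where K15 is active during treatment. In adults that includes both layers, so a shorter pulse gives fewer clones without making them all luminal. In developing glands, it appears selective for luminal cells. Because the label is inherited, we can induce then and wait.

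1. Give RU486 daily on postnatal days 5 through 9, piloting a pup dose that gives well-separated clones.
2. At day 22, stain baseline paws for K18 and smooth muscle actin.
3. From confocal stacks, calculate labeled myoepithelial cells divided by all labeled coil cells for each mouse. Require a value near zero and luminal labeling clearly above vehicle. Failing that, reduce the early dose or validate another driver.
4. Collect littermates at day 180 without further dosing, alongside separately housed, age-matched vehicle controls to estimate leak.
5. Compare sizes with the baseline, keeping coil, duct and epidermis separate. Remember that these clones include juvenile growth.

The premise that age controls selectivity is uncertain, since labs have had mixed results. Test it with an adult-induced pilot using the same reporter, which should label both layers, and do not assume it holds in other tissues.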